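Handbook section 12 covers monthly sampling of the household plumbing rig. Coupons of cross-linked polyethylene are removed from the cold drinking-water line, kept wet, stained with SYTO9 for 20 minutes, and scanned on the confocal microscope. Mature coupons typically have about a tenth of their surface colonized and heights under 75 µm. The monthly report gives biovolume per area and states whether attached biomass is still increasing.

1. Halve every coupon before staining, because imaging alone can miss severalfold growth even at this coverage.
2. Image one half and examine XZ and YZ sections through its biggest clusters. They may stain only outside, which projections hide.
3. Sonicate and scrape the other half, then measure cells and intracellular ATP per area. Dispersal exposes the buried cells.
4. If clusters look hollow and these measurements rise, report growth and label biovolume a lower bound, since dark interiors go uncounted.
5. Mark unchecked plateaus as inconclusive, because replicates share the same bias.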